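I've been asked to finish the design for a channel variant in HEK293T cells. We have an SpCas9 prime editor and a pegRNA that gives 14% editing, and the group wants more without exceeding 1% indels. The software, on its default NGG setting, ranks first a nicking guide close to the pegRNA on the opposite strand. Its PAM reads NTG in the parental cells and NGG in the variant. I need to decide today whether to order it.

My concern with default settings is that they can return no edit-specific guide and steer me toward nicks that also hit unedited DNA. In that event I would extend the search to NAG, which SpCas9 recognizes weakly.

Here, though, the edit turns NTG into NGG. The parental allele has essentially no usable PAM for this guide, while the edited allele has a strong one. That is already the most favorable kind of PE3b design. Had the starting PAM been NAG, I would expect only partial selectivity. As things stand, a weaker PAM offers no evident advantage, and the short distance is acceptable because the nicks should mostly occur in succession.

I'll order the top guide and sequence replicates beside untreated and pegRNA-only controls. Correction will be (treated − baseline)/(1 − baseline), using fractions of correct reads without indels. I'll keep the guide if it raises correction above the pegRNA alone and stays under 1% indels.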